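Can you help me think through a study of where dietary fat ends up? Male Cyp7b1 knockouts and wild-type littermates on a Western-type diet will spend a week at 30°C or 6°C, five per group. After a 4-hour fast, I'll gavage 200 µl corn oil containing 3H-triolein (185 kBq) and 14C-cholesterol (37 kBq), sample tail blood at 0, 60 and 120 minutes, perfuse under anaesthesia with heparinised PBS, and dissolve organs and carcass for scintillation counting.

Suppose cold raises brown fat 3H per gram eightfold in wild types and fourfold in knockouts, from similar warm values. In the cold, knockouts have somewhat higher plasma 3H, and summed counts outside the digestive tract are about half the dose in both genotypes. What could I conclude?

If I imagine this study giving the wrong answer, the first step I suspect is the gut. Cyp7b1 contributes to bile acid synthesis, so knockouts could receive an identical gavage yet absorb less. To explain the result, delivery to the circulation would need to be roughly halved. But about half the dose lies outside the digestive tract in both genotypes, and knockout plasma 3H is higher. Poor absorption or slow gastric emptying should lower that recovery, so the carcass counts largely dispose of this explanation.

What those counts can't see is how much unlabelled fat accompanies the tracer. A larger circulating triglyceride pool in knockouts could dilute the label, so that fewer counts represent a similar mass of fat taken up. That would require about half the specific activity, and with plasma 3H already higher, more than twice the plasma triglyceride. After the same fast and a large, identical oil load, that seems unlikely to be the whole explanation, and triglyceride measured in the tail samples would show it.

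I also consider the denominator, since fattier brown fat gives fewer counts per gram at the same total uptake. The knockout depots would need to be about twice as heavy specifically in the cold. A modest difference is more plausible, and the weights already being collected will give uptake per depot.

I'd conclude that Cyp7b1 loss blunts the cold-induced increase in brown fat accumulation of dietary fatty acids, leaving about half the wild-type level per gram at two hours in these males. Knockouts still respond to cold, and their comparable absorption and higher plasma label point to reduced clearance into brown fat, with more label remaining elsewhere. A whole-body knockout doesn't establish whether the defect starts in brown fat or reflects altered bile acid signals from the liver, and the counts don't measure heat production.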